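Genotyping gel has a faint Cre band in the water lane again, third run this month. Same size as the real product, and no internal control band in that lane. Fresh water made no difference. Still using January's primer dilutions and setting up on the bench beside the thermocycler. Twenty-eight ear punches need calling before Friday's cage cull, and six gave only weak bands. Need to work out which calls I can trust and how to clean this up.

This is most likely Cre amplicon carryover. A correctly sized band without the internal control fits old PCR product better than stray mouse DNA, and fresh water changed nothing, so my main suspects are January's primer dilutions, then the pipettes and bench, then the master mix.

Samples with a good internal control and no Cre band are safe to call negative. Strong Cre bands comparable to a known positive are probably real, but stay provisional. The six weak ones are uncalled, as is anything with neither band. With only 28 samples, I may as well rerun the lot.

First I'll move setup away from the thermocycler and gels, wipe surfaces and racks with fresh 10% bleach, leave it ten minutes and rinse, since ethanol won't destroy DNA. I need filter tips, pipettes that have never handled product, unopened master mix and new primer dilutions in single-use aliquots. Ordering replacement primers today covers me if the stocks are dirty too.

The quickest check is a small run with all-new reagents, three water blanks, a known wild type and a known positive, plus separate blanks with the January primers. If only those last blanks light up, I've found the source. If they all do, I'll switch to the new primers and borrow another lab's bench and pipettes. Once it's clean, I'll run all 28 at about 30 cycles, adding the positive control last.

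Weak bands that vanish while the internal control holds are negatives. Any that persist need fresh ear punches, because the lysates themselves could be contaminated. If the blanks won't clear by Thursday, I can use a line-specific assay whose primers can't amplify the old product.

On Friday I'll only cull on calls from a run with clean controls. Anything unresolved keeps its cage for another week.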